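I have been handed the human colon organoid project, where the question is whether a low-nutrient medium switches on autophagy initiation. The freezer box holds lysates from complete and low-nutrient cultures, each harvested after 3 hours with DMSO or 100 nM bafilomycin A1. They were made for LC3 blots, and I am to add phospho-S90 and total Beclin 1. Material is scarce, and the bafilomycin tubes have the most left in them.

Can I get by with the fuller tubes? Only if the drug leaves initiation signals alone, and I cannot assume that. This dose and duration can raise phospho-S90 with nutrients plentiful. My reference would start high, and I might dismiss a medium that works.

So I must spend the DMSO lysates. With P as phospho-S90 over total Beclin 1, my answer is P(low-nutrient, DMSO)/P(complete, DMSO).

The drug effect is known only qualitatively, from cancer lines, so I will measure it in organoids as P(complete, drug)/P(complete, DMSO). If it rivals the nutrient effect, I will try briefer treatments that still build up LC3-II.

Reactive oxygen species are the likely cause, since N-acetylcysteine blocks the induction, though that evidence is slim. I need a separate set of fed organoids given 5 mM for 1 hour before drug or DMSO, to see whether the band disappears.

The treated lysates still serve for flux, which is normalized LC3-II with drug minus without, per medium. I will check it against p62 loss in the DMSO samples.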